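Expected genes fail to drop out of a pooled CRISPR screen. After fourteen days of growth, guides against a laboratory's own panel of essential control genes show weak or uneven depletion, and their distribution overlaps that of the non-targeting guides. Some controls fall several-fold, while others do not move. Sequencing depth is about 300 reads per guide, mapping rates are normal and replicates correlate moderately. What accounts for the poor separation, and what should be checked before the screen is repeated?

The likeliest cause is weak or uneven Cas9 activity, although an unvalidated control panel can give the same picture. Check in this order:

1. Reanalyse with reference core essential and nonessential genes, if the library includes them. If ribosomal and proteasomal genes drop clearly, replace your panel, as the screen may be usable. Guides failing together by gene suggest poor controls or slow protein loss, while disagreement within genes suggests poor guides.
2. Measure Cas9 activity with a GFP reporter or surface marker guide. Below roughly 70 to 80% knockout after 7 to 10 days, reselect or sort the cells, or rederive the line.
3. Count population doublings. Good separation usually takes 12 to 15, so slow lines may need 21 days or more. Compare against the plasmid pool, since a late baseline hides early dropout.
4. Look for bottlenecks. Your read depth is adequate, but cannot compensate for too few cells. Keep at least 500 cells per guide throughout, including the DNA used for PCR.
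5. Confirm an infection rate near 30% and complete selection, because multiple integrations blur guide effects and uninfected cells reduce coverage.

Before repeating, test a few depleted and unchanged guides individually in competition assays and sequence their targets. Persistent frameshifts implicate the control choice, whereas little editing implicates the guide or Cas9. If Cas9 is active but guides fail, switch to a validated library.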